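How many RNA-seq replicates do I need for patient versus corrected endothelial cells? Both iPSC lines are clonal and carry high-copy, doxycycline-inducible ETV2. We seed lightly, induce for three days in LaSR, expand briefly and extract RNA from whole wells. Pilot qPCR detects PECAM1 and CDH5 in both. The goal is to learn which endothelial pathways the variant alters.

Settle what is in those wells before choosing a number. ETV2 induction in LaSR may give only about one endothelial cell in three, and your qPCR would still be positive. Any difference in conversion between lines would then resemble a genotype effect, however many replicates you sequence.

The main remedy is plain, insulin-free DMEM/F12, in which you can expect upward of nine in ten. Adding even insulin alone costs purity. Seed both lines at 100,000–300,000 cells/cm² on Matrigel in mTeSR with ROCK inhibitor. Once they are nearly confluent the following day, supply only DMEM/F12 and 1 µg/mL doxycycline for three days. Counts will decline. Rebuild them by replating at about 30,000 cells/cm² on collagen IV in human endothelial serum-free medium containing 2% B-27 and 20 ng/mL FGF2.

Reports from different groups disagree, so test both media on both clones by CD31/CD144 flow. Then sequence at least three independent differentiations per line, more for subtle effects, with similarly high purity confirmed in sister wells.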